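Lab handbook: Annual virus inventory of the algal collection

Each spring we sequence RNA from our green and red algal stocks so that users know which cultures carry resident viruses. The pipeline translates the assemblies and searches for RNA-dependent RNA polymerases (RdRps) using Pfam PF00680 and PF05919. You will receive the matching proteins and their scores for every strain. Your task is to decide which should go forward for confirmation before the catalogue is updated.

1. Build trees from both Pfam source alignments. They have included reverse transcriptase (RT) relatives, so even excellent matches may be organellar maturases.
2. Label RdRp and RT groups using characterized members, because the family name is unreliable.
3. Make a profile from each group so that the two explanations can compete. If no RT group appears, use known RTs for comparison.
4. Score each protein against both, and forward only those with higher RdRp bit scores, since stricter E-values cannot reliably exclude RTs.
5. Log near ties as unresolved, because they favour neither origin.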